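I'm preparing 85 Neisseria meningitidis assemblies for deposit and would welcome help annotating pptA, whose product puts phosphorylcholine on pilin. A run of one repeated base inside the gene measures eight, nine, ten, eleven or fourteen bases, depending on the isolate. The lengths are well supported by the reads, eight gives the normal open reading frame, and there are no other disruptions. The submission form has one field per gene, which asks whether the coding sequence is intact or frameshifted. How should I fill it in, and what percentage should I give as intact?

Sort the alleles by whether their repeat differs from eight by a multiple of three. That calculation answers everything your form asks, and you can do it as follows.

1. Subtract eight from each isolate's repeat length. Your five lengths give differences of zero, one, two, three and six.

2. Enter "intact" where the difference is divisible by three, including zero. This covers the eight-, eleven- and fourteen-base alleles. Adding whole codons leaves the rest of the gene in its original frame.

3. Enter "frameshifted" for the nine- and ten-base alleles. One or two extra bases change how every later codon is read.

4. Add up the intact entries, divide by 85 and multiply by 100. Describe the result as the percentage of isolates with an intact pptA reading frame.

This sorting does give a wrong answer when people use it to count isolates with active enzyme. In N. meningitidis, PptA modifies pilin when the repeat has eight bases but adds no detectable phosphorylcholine when it has eleven, so treating both as active inflates the count. Whether the fourteen-base form works is unsettled. Someone estimating activity would have to score eleven as OFF and keep fourteen undecided.

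Your field, however, asks about the structure of the coding sequence. An eleven-base allele has an intact frame regardless of what its product does to pilin, and entering it as frameshifted would put an error into the database. The same reasoning covers fourteen, since no result from an enzyme assay could alter its frame. You also have well-supported lengths and no other lesions to account for.

Mark eight, eleven and fourteen as intact, mark nine and ten as frameshifted, and submit the assemblies.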